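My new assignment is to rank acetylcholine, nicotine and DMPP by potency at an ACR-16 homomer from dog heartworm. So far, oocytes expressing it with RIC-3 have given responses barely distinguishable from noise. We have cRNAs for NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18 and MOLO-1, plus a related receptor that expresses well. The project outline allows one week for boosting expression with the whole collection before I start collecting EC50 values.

Every EC50 depends on having enough current, and injecting the whole collection could leave me with none. Helpers that work separately can cancel the response together, perhaps by disturbing assembly or competing for translation. I need to rewrite that first week.

First, I will set up receptor plus RIC-3 as the baseline and use the relative as a positive control. Most oocytes will go to three groups, each adding just NRA-2, NRA-4 or EMC-6 to the baseline. NRA-2 is the best bet, but that ranking rests on noisy evidence, mostly from one receptor. The other four proteins have no comparable support and can wait.

I will inject 12.5 ng of each cRNA in 50 nL and test 12 to 15 oocytes per group with 100 µM acetylcholine. A rescue may be only tens of nanoamperes. Groups must be compared on the same day and followed to at least day three, since day two may show only half as much current.

Next, I will repeat the winner in another batch. Further helpers go in one at a time, and a combination survives only if it outperforms the best single addition. That includes NRA-2 with NRA-4. If all the singles fail, I will try pairs. Matching total RNA with an unrelated cRNA will help me tell interference from overload.

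If the current is still too small for curves, I will swap in the relative's large intracellular loop and screen the helpers again, because a chimera can also be suppressed by a pool. I will then make the reciprocal chimera and compare it with the well-expressing parent. A loop swap can preserve the broad agonist profile while shifting EC50 values and Hill slopes about twofold and raising the relative DMPP response.

Only then will I run the three agonist series. Any chimera values will be labelled approximate, and I will leave close potencies unranked.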